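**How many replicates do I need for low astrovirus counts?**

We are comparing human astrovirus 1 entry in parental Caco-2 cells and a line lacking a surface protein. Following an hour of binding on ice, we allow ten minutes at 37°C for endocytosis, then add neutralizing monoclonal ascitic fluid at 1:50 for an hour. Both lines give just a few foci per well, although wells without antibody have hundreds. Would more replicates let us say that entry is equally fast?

Calling the rates equal would mistake two readings near background for evidence of no effect. Even a substantial delay could be hidden, and extra replicates are an inefficient remedy.

Your assay measures escape from neutralization, which can lag far behind textbook endocytosis and even behind genome release. For this virus, allow roughly three quarters of an hour for half-release, an hour for half-escape from a monoclonal, and two hours with polyclonal serum. Those estimates rest on few reagents, and the reason for the lag is untested, so check your own antibody.

Warm parental cells for 0, 30, 60, 120, 180 and 240 minutes, holding antibody dilution, exposure and temperature constant. Expect essentially no foci at zero, and otherwise check neutralization and cold handling. Plot foci with antibody divided by foci without it. Add earlier points if the first warmed value exceeds 0.5, or later ones if counts keep increasing.

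Now compare both lines at the interpolated 0.5 crossing, each against its own antibody-free wells. Slower entry will give the knockout a smaller fraction.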